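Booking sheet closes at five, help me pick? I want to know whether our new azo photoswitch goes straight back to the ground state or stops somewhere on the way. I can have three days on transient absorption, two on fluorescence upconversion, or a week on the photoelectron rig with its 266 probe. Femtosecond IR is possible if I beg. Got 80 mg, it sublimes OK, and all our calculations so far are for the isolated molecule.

Take the three days on transient absorption. It shows the ground state coming back, so you can compare bleach recovery with excited-state decay. If they match, the return is essentially direct. If recovery lags and another band fills the gap, you have a candidate intermediate.

The photoelectron week is tempting given your calculations, but a 266 nm photon supplies only 4.66 eV against an ionization energy probably near 8 eV. The signal could vanish as the molecule relaxes, whether or not it has reached the ground state. Even with two probe photons, you could miss an intermediate that ionizes mainly to a high cation state. Upconversion similarly goes blind once the molecule leaves the emitting state.

On the sheet, request a pump at your switching wavelength, a white-light probe covering about 320 to 700 nm (calcium fluoride, to reach a UV bleach), magic-angle polarization and delays out to at least 1 ns. Aim for an absorbance around 0.5 in a 1 mm flow cell. For a strong band, that usually takes only a few milligrams per 20 mL. Keep checking the reservoir's spectrum, because accumulated photoisomer will get pumped too.

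I'd spend the first day in acetonitrile, including a solvent blank and power check, the second in a contrasting solvent, and the third on repeats or the other absorption band.

The likeliest false intermediate is the hot ground state, which appears on the red edge of the bleach, then narrows and shifts blue over roughly 5 to 20 ps. Some bleach will also persist because molecules have switched. Record a steady-state cis minus trans difference spectrum beforehand, and if your final transient matches it, the remainder is just product.

Beg for the IR only if you find a band you can't assign or can't separate from cooling. The photoelectron rig becomes worthwhile later for testing the earliest calculated dynamics. Meanwhile, rerunning your key geometries with a continuum solvent will help connect theory to these data.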